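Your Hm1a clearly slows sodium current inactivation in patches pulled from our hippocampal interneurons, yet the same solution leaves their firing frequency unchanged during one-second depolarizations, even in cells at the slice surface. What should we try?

Try driving the cells synaptically, near threshold. Your patches show that the toxin is active, and the surface cells make poor penetration unlikely. Hm1a can lower threshold by a few millivolts, enough to turn EPSPs into spikes without changing the rate during long steps, which depends largely on potassium channels.

Hold near −60 mV without synaptic blockers, and adjust Schaffer collateral stimulation until ten shocks at 1 Hz evoke four to six spikes. Add 50 nM Hm1a and repeat at the same intensity. Expect spike probability to rise in CA1 oriens interneurons, though other types are less certain. Compare groups of cells against time-matched vehicle. Pyramidal cells upstream can respond too, so monitor the fiber volley and field EPSP, or stimulate the alveus to bypass that relay.

Also:

- Check your existing traces for changes in threshold, rheobase, spike width and afterhyperpolarization, since extra potassium current may offset the extra sodium entry.
- With synaptic blockers, increase the steps until depolarization block appears, or use brief pulses at 100 to 300 Hz for several seconds. Compare failures and late spike amplitude before and after toxin.
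- Analyse fast-spiking cells separately, because reliance on Nav1.1 varies among interneurons. Choose cells with an intact axon, where Nav1.1 is concentrated, as surface cells often lose theirs.

For those deeper cells, allow 10 to 15 minutes and include 0.1% BSA to limit peptide loss to tubing. Record at 32 to 34 °C, and avoid simply raising the concentration, which costs selectivity.

If nothing changes, reduce the sodium reserve with roughly 5 to 10 nM TTX until firing falters, then add Hm1a and look for rescue against a TTX-only control. Fast-spiking cells in Scn1a heterozygous slices are the better rescue test if you can get them.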